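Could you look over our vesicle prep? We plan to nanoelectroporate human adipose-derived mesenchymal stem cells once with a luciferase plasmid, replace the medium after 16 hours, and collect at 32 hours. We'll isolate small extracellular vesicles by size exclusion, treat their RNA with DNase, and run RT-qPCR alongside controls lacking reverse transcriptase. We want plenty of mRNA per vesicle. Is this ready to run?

Most people would ask about plasmid carryover, but your DNase step and controls cover that. My concern is that you trigger a process once and sample long afterwards. Responses can rise and subside in such a gap. In inflamed mouse skin, the antioxidant tempol lowers a damage marker within half an hour, yet the marker is back next day, possibly because fresh damage accumulates once the drug clears.

Your pulse is like that dose. You would discard the best vesicles with the first medium and conclude that loading is poor.

In these cells, vesicle mRNA peaks with cellular mRNA at about 8 hours, before particle release peaks at 12. It then falls quickly despite continued expression, probably as the cells recover. So don't allow for an export lag. First collect and replace the medium every 4 hours from the pulse to 32 hours, measuring copies and particles in each fraction. Stop pooling where fractions add many particles but few copies. Keeping 0–16 hours is a reasonable start.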